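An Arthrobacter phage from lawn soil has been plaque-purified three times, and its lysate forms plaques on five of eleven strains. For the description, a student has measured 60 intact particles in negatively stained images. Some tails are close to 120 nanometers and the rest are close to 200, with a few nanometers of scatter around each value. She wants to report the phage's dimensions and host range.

The tails form two groups, so their average may describe no real particle. Provided whole tails were measured, this suggests two phages, which repeated purification does not exclude.

Call the long-tailed phage A and the other B. A lawn can show plaques if either replicates, so we expect:

Hosts of the stock = hosts of A together with hosts of B.

Many different pairs of lists give the same five strains. The plates therefore cannot supply either phage's range, and independent evidence is needed.

Each phage carries its own genome, so assemble reads from this lysate de novo and inspect every well-covered contig. If two genomes emerge, locate their tape measure genes. The encoded protein sets tail length, making tail length ≈ k × gene length. With similar k for both phages, division gives:

Gene A / gene B ≈ tail A / tail B = 200 / 120 ≈ 1.7.

Since the tail difference far exceeds the scatter, agreement would provisionally pair genomes with particles. To assign hosts, run genome-specific PCR on plaques from all five strains, with uninfected lawn controls. Then try separating the phages on different hosts, verify each stock, and retest.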